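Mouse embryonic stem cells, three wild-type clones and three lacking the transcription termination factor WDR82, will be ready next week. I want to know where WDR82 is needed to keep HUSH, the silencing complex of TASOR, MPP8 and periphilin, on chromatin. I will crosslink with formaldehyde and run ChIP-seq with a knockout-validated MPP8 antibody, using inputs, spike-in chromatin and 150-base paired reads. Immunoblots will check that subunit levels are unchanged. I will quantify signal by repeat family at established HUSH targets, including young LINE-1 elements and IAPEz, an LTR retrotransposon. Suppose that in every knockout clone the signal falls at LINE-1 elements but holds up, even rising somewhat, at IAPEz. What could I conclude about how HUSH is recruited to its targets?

Young LINE-1 and IAPEz copies are hard to map individually, but pooling by family largely removes the need to assign reads to single copies, and inputs account for copy number. A global loss of signal could make an unchanged family appear to rise as a share of the library, but spike-in scaling addresses that. Agreement across three clones and unchanged subunit levels would also make clonal accident or protein loss unlikely. The contrast would probably be real.

What it measures is MPP8, however, and MPP8 can reach chromatin without the whole of HUSH. Its chromodomain binds H3K9me3, and IAPEz carries abundant H3K9me3 deposited by SETDB1 through KRAB zinc finger proteins and TRIM28, largely independently of HUSH. MPP8 also joins a related complex containing TASOR2 in place of TASOR. If WDR82 loss released MPP8 from LINE-1 elements while total protein stayed constant, the free pool would grow, and binding at the remaining methylated sites could rise. This would give the proposed pattern even if transcription-linked recruitment of intact HUSH failed at both families. A second, WDR82-independent recruitment route would give the same pattern. Antibody validation and immunoblots cannot separate these explanations, since neither shows which partners accompany MPP8 at IAPEz.

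The LINE-1 loss also leaves the mechanism open. HUSH engages nascent RNA, and WDR82 serves in SET1 methyltransferase complexes as well as in termination. Its removal could therefore reduce binding by changing transcription, without WDR82 itself being a tether.

The supportable conclusion, with fair confidence, would be that WDR82 is needed, directly or indirectly, for normal MPP8 occupancy at young LINE-1 elements but not at IAPEz. Reading this as two modes of HUSH recruitment carries a serious risk of mistaking passive MPP8 binding for retention of the complex. Adding spike-in TASOR ChIP on the same chromatin would test that. Only if TASOR also persists at IAPEz while falling at LINE-1 should HUSH itself be described as staying there without WDR82.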